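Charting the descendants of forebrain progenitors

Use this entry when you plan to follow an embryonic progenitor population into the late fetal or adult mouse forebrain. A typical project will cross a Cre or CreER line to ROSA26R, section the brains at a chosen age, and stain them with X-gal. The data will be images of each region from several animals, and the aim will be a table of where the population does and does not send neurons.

1. Establish Cre timing and efficiency before scoring. Regions that receive descendants can be unstained, so taking them at face value shortens the map. Recombination is the first suspect because good drivers label most adult forebrain neurons with this reporter. Cre must act in the progenitors before they generate your neurons.

2. Tune the driver. With CreER, compare pulses on consecutive days, since one day can change how well a region labels. For a weak line that still has a neomycin cassette, consider trying its removal.

3. Run Cre in situ hybridization and, for CreER, no-tamoxifen controls. Once these exclude ectopic and leaky activity, ROSA26R alone establishes that a stained region receives cells.

4. Check detection at your age and with your driver, because labs report different degrees of neuronal labeling. Immunostain the empty region and a known target for β-gal and a neuronal marker. Use several animals plus a Cre-negative control to reveal background.

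5. Act on that stain. Double-labeled cells in the empty region, with none in the control, are neurons that X-gal missed. If the known target is weak, return to step 2. If it is strong and the other region remains empty, continue, because success in one place does not establish absence in another.

6. When an absence matters, breed the driver separately to a neuronal reporter such as Tau-lox-STOP-lox-mGFP-IRES-nLacZ. A little qualitative evidence suggests it shows neurons that ROSA26R does not. You may skip this if ROSA26R is validated in those neurons under your conditions. Retain ROSA26R for progenitors, as Tau misses them.

7. Hold tamoxifen treatment, age and section levels constant between crosses. CreER labeling is mosaic and variable, so accept a reporter difference only when it repeats across animals and litters.

8. Fill in the table. List reproducibly labeled regions as recipients, and mark the rest "no contribution detected," with the driver, timing and reporter alongside.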